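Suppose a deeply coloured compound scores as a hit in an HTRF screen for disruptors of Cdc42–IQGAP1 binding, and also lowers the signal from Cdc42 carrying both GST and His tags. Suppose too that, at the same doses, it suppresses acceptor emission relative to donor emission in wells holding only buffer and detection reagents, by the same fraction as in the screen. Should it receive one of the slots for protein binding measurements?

Start from how the reading is made. HTRF reports acceptor emission A divided by donor emission D. If a compound lets fractions a and d of those emissions reach the detector, the observed ratio is (a/d) × (A/D). Whenever a is smaller than d, the ratio falls even though every complex is intact.

Wells containing only detection reagents give an estimate of a/d, because they hold no complex to disrupt. Divide the fraction of the ratio remaining in the screen by the fraction remaining in those wells. A result well below one would leave some inhibition to explain. Here the fractions match, so the result is one.

A fall with dual-tagged Cdc42 would not have justified rejection by itself. Some compounds that disrupt native Cdc42–IQGAP1 lower that signal too, while leaving a His-GST control unchanged, and hits with that pattern deserve a binding assay. Their case depends on the detection system being unaffected. This compound dims the detection reagents themselves, by enough to account for its whole primary result. Reject it as optical interference and give the slot to another hit.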